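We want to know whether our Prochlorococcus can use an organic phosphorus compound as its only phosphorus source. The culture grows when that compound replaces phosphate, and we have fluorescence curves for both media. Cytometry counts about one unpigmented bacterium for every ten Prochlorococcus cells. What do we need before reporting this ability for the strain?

The accompanying bacteria could be releasing phosphate, so the claim requires pure clones.

A drop of volume V at concentration c receives a Poisson number of cyanobacteria with mean λ = cV. With r independently dispersed heterotrophs per cyanobacterium, it starts clean with probability exp(−λr). For 10 µL at 125 cells/mL, λ = 1.25, and r = 0.1 makes 88% of drops clean.

However, isolated Prochlorococcus often needs bacterial support, and soft agar probably lets distant contaminants swim to colonies. You therefore need chemical exchange without cell movement.

Embed 100,000 live Alteromonas/mL in 0.3% low-melting-point seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite, and 6 mM bicarbonate. Overlay a 0.2 µm polyethersulfone filter, spot immediately, and dry completely under laminar flow for 30–60 minutes. Incubate sealed under normal conditions for four to six weeks.

Counts averaging λ colonies per spot support single-cell origin. Not every strain succeeds, so change helpers if needed. Keep colonies that leave marine broth clear for three days and contain no chlorophyll-free SYBR-stained cells. Recheck after scale-up, then repeat the phosphorus experiment.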